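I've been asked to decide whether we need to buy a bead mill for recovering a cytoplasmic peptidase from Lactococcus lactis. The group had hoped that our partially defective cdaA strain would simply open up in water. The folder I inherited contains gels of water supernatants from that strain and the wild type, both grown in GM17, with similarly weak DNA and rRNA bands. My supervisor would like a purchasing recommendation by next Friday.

The purchase hinges on whether this strain can lyse, and these gels only tell me how it behaves after GM17. That medium can leave low-c-di-AMP cells fairly stable in water. Switching to heart infusion or adding salt for healthier growth could hide the defect too.

So I'll keep GM17 for starters and inoculate both strains 1:100 into unsalted broth: 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4, per liter. A spare mutant tube gets 0.2 M NaCl, just to see whether it rescues.

At OD600 0.5, I'll pellet 1.5 mL, wash in phosphate-magnesium buffer and then a tenfold dilution of it, and add 100 µL of water. I'll spin within a minute and put 20 µL on a gel. I should save the washes, since early lysis would lose enzyme there.

If the mutant lane brightens, water extraction is still a candidate. I can't promise a yield, because the medium effect rests on sparse, qualitative evidence. I'll therefore measure released peptidase activity against a fully disrupted sample and base my recommendation on that.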